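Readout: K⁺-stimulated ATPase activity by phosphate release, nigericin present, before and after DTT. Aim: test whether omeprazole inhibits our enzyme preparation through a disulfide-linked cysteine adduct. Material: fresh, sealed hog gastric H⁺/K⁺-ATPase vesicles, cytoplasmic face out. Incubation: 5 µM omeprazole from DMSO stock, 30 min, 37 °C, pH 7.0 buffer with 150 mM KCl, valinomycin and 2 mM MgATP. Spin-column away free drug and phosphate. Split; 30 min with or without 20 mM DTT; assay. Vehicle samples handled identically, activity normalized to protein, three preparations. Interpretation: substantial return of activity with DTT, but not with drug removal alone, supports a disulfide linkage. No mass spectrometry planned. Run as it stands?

The first requirement is that omeprazole becomes reactive. It is an acid-activated prodrug, so little would convert in pH 7.0 buffer alone. Here, however, the relevant compartment is the vesicle lumen. The vesicles are fresh and sealed, their ATP sites face the MgATP, and KCl with valinomycin supplies the luminal K⁺ needed for proton pumping. They should therefore acidify, accumulate the drug and activate it beside the luminal cysteines. Nigericin would collapse that gradient, but it appears only in the assay, where it usefully keeps K⁺ access from limiting turnover.

The reductant must then reach a luminal adduct. DTT is small and largely uncharged at this pH, so it crosses membranes, and 20 mM for 30 minutes is a generous treatment.

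Recovery must also be distinguishable from other effects. A reversibly bound inhibitor would dissociate in both halves of the split, which share the same column and waiting time. Any drug carried through inside the vesicles could be scavenged by DTT, but that would only prevent further inhibition and would not raise activity above its pre-DTT level. Rescue of ordinarily oxidized enzyme, or an effect of DTT on phosphate colour development, would appear in the matched vehicle samples. The column removes phosphate generated during incubation, and protein normalization accounts for uneven recovery.

Finally, the claim has to fit the evidence. Inhibition that survives drug removal but is substantially reversed by a thiol reductant supports a disulfide linkage. Mass spectrometry could identify the residue and characterize the adduct directly, but your interpretation claims neither, and three preparations are reasonable for the large effect you are seeking.

Run the experiment as it stands.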